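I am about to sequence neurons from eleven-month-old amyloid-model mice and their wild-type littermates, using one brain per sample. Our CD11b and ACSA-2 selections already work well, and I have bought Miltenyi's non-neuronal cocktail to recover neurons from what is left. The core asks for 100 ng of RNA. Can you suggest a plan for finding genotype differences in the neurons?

Hold off booking libraries until you have piloted both genotypes. Purity can exceed 90%, but labs have mixed success, and unlabeled endothelial cells or oligodendrocytes can create false genotype differences.

Incubate your remaining cells in 80 µL of cold buffer with 20 µL of cocktail for 5 minutes, then with 20 µL of anti-biotin beads for 12 minutes, both at 2–8°C. Load 500 µL onto a rinsed LS column and keep the effluent plus two 1 mL washes.

Run RT-qPCR for Map2, Cldn5, Pecam1, Olig2, Rgs5, Aif1 and Gfap. If non-neuronal markers are low, keep that recipe. If Cldn5 and Pecam1 stand out, put 10 µL of CD31 MicroBeads in with the anti-biotin beads. That fix is largely anecdotal, so verify on a split sample that Ct(Cldn5) − Ct(Map2) climbs. If Olig2 stands out, try an anti-O4 depletion first.

You might recover twenty-odd thousand cells or twenty times that. If your measured RNA misses the core's threshold, request low-input libraries for everything you will compare.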